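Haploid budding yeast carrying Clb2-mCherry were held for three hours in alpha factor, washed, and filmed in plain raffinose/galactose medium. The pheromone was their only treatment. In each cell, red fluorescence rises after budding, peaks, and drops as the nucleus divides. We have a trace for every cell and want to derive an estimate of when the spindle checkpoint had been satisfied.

Clb2 falls when destruction outpaces synthesis, so the drop reports active APC/C. Activation has two routes: every kinetochore attaches, or APC/C escapes while some still signal. Escape is common after washout of a long nocodazole arrest, when reattachment is slow, and distinguishing the routes then requires Mad2 imaging.

These cells received only pheromone, which leaves microtubules intact. Attachment proceeds normally, leaving the first route, so t(satisfaction) ≤ t(Clb2 decline). Subtract background, smooth each trace, and report the start of its sustained fall as the time by which the checkpoint was satisfied.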